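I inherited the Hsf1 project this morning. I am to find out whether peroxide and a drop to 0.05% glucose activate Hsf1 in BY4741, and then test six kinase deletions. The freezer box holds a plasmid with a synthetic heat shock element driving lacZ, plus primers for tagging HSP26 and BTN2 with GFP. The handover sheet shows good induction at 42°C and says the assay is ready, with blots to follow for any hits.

I notice that the only validation is heat, which isn't either of my stresses. HSE-lacZ can see peroxide and nearly miss starvation, while tagged Hsp26 and Btn2 can behave oppositely, despite all responding to heat. If I insist on confirming blots, I might finish with nothing.

I'll make the tagged strains now, then run all three reporters through both stresses in wild type, varying dose and duration. Any reporter with a reproducibly raised treated-to-mock ratio gets that stress's deletion tests. Published results are mixed, so I'll check the split myself.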